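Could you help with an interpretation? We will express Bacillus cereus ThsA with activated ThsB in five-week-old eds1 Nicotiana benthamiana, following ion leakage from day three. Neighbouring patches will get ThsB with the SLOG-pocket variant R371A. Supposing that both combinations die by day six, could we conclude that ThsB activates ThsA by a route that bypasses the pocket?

Your inference needs the substitution to have exactly one consequence, and parts with several duties rarely oblige. In bacteria, one stretch of a small RNA can contact two target sites, so a mutation aimed at one pairing silently destroys both.

The SLOG domain probably restrains the NADase as well as detecting signal. Whatever the mechanism, R371A kills these leaves by about day five with no ThsB at all. You would be proposing a bypass to explain death that needs no producer.

So handle R371A as a gain-of-function allele. Compare it alone with unstimulated wild type, at similar protein levels, measuring NAD+ at 40 hours. Add the catalytic mutation N112A to it, which should abolish depletion and death. To test signal dependence, pair wild-type ThsA with catalytically dead ThsB.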